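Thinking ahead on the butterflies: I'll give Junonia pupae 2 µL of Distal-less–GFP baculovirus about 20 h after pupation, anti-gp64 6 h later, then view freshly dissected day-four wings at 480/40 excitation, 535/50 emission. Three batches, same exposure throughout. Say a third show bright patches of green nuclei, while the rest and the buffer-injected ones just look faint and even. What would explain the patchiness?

Baculovirus injected into the haemolymph enters only the cells it happens to reach, then buds from them and infects their neighbours using gp64. The antibody neutralises free virus, limiting further spread and helping the pupae survive. Cells already infected go on making the fusion, and because Distal-less is a transcription factor, it carries GFP into the nucleus.

Wing tissue and cuticle do autofluoresce with those filters, but to explain your patches, that glow would have to be nuclear and restricted to virus-injected animals. Your buffer-injected wings, imaged fresh at the same exposure, show what the background looks like, and it is faint and even.

So the patchiness is mosaic infection. Each bright patch is a group of cells expressing Distal-less–GFP where virus gained a foothold, perhaps enlarged by some local spread or cell division. Small differences in needle position, leakage and access to the wing epithelium would explain why a third of the animals show patches, while the others had too little wing infection to see.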